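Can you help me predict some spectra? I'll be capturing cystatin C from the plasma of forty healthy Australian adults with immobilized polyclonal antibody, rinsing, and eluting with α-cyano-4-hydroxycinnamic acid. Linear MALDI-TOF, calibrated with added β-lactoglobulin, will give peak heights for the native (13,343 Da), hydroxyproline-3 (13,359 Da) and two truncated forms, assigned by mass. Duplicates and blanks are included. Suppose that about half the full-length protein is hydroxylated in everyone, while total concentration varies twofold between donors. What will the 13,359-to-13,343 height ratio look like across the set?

These two forms differ by one oxygen, so I expect a polyclonal antibody to capture them alike and MALDI to ionize them almost equally. Total concentration should cancel from their ratio. If that ratio proved misleading despite clean blanks and matching duplicates, I would suspect something else under the 13,359 peak.

The leucine-68-to-glutamine variant, at 13,358 Da, would be indistinguishable there. But it is a very rare mutation associated with Icelandic families and early cerebral haemorrhage. The chance of a carrier among forty healthy Australians is negligible, and even one would produce only a single outlier.

Methionine oxidation during handling also adds 16 Da, and duplicates would reproduce it faithfully. Converting 10% of each form to its next oxidation state would raise the ratio from 1.0 to about 1.1. It would take much heavier oxidation to change the picture, which is unlikely with promptly analysed spots and would show as a substantial peak near 13,375 Da.

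Finally, I wonder whether the peaks will separate. The isotope envelope at this mass is roughly 8 Da wide, and a well-tuned linear instrument should give a partly resolved doublet at 16 Da spacing. Overlap, or a little sodium adduct 22 Da above the native peak, could bias the heights modestly, but should do so similarly across donors.

So I expect a 13,359-to-13,343 height ratio close to 1 in all forty people, with rough scatter of 10–20% and no trend with total concentration. Donors with twice as much cystatin C will have both peaks about twice as high relative to a fixed amount of β-lactoglobulin, while the doublet keeps its shape. The truncated forms appear at lower masses and do not enter this ratio.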